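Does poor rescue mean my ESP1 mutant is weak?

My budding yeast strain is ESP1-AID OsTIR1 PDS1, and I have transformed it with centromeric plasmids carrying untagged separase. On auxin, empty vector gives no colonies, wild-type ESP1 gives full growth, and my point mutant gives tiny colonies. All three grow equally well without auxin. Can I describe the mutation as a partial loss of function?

The standard reading is that poorer rescue means less function, and its weakness is that cells can also grow badly from excess separase. That matters when securin is partly depleted. Separase can then be activated without being properly restrained, so a stronger allele or an extra wild-type copy makes growth worse.

Your degron is on separase itself, and PDS1 is intact. Auxin removes an essential enzyme, and the wild-type plasmid restores growth by replacing it. The mutant also causes no harm without auxin. You have an ordinary complementation test, so yes, call it a partial loss of function.

For the figure, spot serial dilutions of several independent transformants on selective plates with and without auxin, keeping vector and wild type on each plate. Growth between those two controls supports your description. Blot for the plasmid-encoded protein to see whether lower abundance explains the defect. Avoid claiming slower catalysis, because faulty folding or localization could produce the same colonies.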